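Two proteins, PDX1 and NKX6.1, are the usual badges of a pancreatic progenitor. A dish grown from stem cells can be rich in both and still produce hardly any insulin-making cells. The marked cells may also express intestinal genes, possibly reflecting altered patterning, so protocols have to be judged by their final yield.

Now think of Leishmania parasites after certain drug treatments. They shut out a death stain and look alive, but their cultures often fail to regrow, since sealed membranes don't guarantee division. In both stories we've checked some of the qualifications and assumed the rest.

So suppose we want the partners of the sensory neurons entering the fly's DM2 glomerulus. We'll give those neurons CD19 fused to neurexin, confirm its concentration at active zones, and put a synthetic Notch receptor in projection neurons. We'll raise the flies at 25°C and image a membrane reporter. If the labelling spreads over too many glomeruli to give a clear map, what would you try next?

You might hunt for a fusion with crisper puncta. But puncta are our badges and our sealed membranes, and the yield we care about is labelling confined to partners. Selecting on looks again could overrate another tracer and give us another exaggerated map.

Neurexin fusions can label non-partners while looking beautifully presynaptic, and so can syntaxin, Dpr10 and DIP-gamma fusions. Residual ligand at nonsynaptic contacts is the likely explanation. Yet syndecan appears along axons and can trace selectively, so pictures won't choose for you. Try syndecan and synaptobrevin next. Labs don't all agree here, which means you must check both in your own flies. Count the labelled uniglomerular neurons with dendrites outside DM2, and compare with flies lacking the ligand's driver. Keep a fusion only if those counts stay at background and DM2's own projection neurons appear.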